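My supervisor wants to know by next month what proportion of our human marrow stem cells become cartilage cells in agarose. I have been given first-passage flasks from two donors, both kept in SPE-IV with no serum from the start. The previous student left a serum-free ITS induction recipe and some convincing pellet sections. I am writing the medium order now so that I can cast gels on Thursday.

Copying that recipe could cost me the cultures. Cells with this history can thrive as pellets yet die in agarose, even where chondrocytes stay healthy. I will order extra SPE-IV and include 5 mL in every 100 mL of induction medium for the whole 21 days, which should preserve viability without preventing differentiation. That amount is only a lightly tested starting point. I will therefore also grow gels without it, and compare both sets by live/dead staining around day 10, leaving them undigested because release may itself kill cells.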